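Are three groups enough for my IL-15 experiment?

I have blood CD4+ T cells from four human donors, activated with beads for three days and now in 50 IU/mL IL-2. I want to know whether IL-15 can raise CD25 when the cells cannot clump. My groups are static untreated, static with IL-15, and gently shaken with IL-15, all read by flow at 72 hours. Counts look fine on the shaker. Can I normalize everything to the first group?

You need a fourth group, shaken without IL-15. Gentle shaking can lower CD25 and ICAM-1 on activated cells even in that much IL-2, and good counts don't rule it out. If IL-15 lifted CD25 from a lowered baseline back to the static level, your normalization would call a real response "no effect."

Split each donor's cells into identical plates at equal volume and density. Stain both markers at the split, 48 hours and 72 hours. Take intensity across all live singlets as well as percent positive, since dimmer cells can stay inside the positive gate.

First calculate log2(shaken untreated / static untreated), which I would expect to be negative. Then calculate log2(IL-15 / untreated) separately for shaken and static wells, and compare those within each donor.

Also confirm that shaking reduced clumping and spared viability. If the baseline dropped, any difference in response mixes motion, contact and activation, so try blocking LFA-1 in static wells before crediting contact. Results vary between labs, and that fourth group will tell you whether the drop happens in yours.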